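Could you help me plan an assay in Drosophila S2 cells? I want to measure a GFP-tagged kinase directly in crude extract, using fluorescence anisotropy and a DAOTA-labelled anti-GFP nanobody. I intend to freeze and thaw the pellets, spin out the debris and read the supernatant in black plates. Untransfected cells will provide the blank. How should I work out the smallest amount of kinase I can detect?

A lysate blank can contain background that survives centrifugation and is still removable. This is known for DAOTA nanobodies in HEK293T freeze-thaw lysate, where a warm nuclease incubation lowers it. In fly cells it is a risk to check, since spinning alone could give you a needlessly poor limit.

Read an irrelevant DAOTA nanobody in spun extract and in buffer. If they match and spiked kinase gives the full signal window, keep your plan.

If the extract reads higher, freeze-thaw 1.5 × 10^7 cells three times in 300 µL PBS, pH 7.2, with 5 mM MgCl2, Triton X-100 and protease inhibitors. Divide the lysate into thirds. Keep one on ice and hold two at 37 °C for 1.5 hours, one of them with UltraNuclease at 2 µL per 10^7 cells. The enzyme-free warm tube shows what incubation alone contributes. Spin all three at 20,000 × g for 20 minutes at 4 °C and repeat the comparison.

If treatment lowers the background and your kinase survives it, set the limit from treated, untransfected extract at the sample concentration.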